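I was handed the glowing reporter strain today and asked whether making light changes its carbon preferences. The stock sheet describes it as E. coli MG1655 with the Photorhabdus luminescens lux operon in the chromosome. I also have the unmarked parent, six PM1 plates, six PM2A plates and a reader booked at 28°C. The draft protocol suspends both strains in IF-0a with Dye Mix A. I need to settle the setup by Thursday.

The name Photorhabdus makes me pause over the fluid. When cells of that genus go into the wells, IF-0a is reported to hold back their growth and respiration, and those tested cannot live on inorganic nitrogen. For their carbon plates I would switch to ammonium-free M9 with a little Casamino Acids.

Here, though, only the light genes come from Photorhabdus. The cells are E. coli K-12, which assimilates ammonium and is routinely profiled in IF-0a. Carrying lux gives me no reason to think either fact has changed, so the draft stands.

I will grow both strains on the same batch of agar, prepare them in IF-0a with 1× dye at a final 85% transmittance, and load 100 µL per well. That gives me three plates of each type per strain, all read together every 15 minutes for 48 hours. I will first judge each well against its own plate's negative control, then compare reporter and parent curves. Only differences that hold across replicates will go into my summary as changes in respiration.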